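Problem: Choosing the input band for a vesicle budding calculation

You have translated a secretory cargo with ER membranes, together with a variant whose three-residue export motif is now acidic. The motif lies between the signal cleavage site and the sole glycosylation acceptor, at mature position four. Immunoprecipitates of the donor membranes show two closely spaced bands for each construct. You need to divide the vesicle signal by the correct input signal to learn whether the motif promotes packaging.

The usual choice is the upper band, taken to be glycosylated cargo, but that band may be untranslocated precursor stuck to the membranes. A signal peptide adds about 0.11 kDa per residue, easily mimicking a 2–3 kDa glycan. Meanwhile, acidic residues ahead of an intact sequon can leave the variant cleaved but unglycosylated, one glycan below wild type, whose functional motif need not hinder glycosylation.

To fix the denominator, treat a portion of the membranes with proteinase K and count only protected material.

To identify that material, make asparagine-to-glutamine versions of wild type, the variant and an uncleavable control, and resolve them beside your samples on a long gel. A variant matching the first two, below wild type, lacks its glycan. The third marks uncleaved chains. Verify that Endo H shifts only wild type. Do not skip this, since support for the effect is thin, labs disagree, and some acidic variants stay glycosylated.

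If yours does not, confirm that glycan-free wild type still binds its receptor and is secreted. Then compare packaging between the two cleavable glutamine constructs.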